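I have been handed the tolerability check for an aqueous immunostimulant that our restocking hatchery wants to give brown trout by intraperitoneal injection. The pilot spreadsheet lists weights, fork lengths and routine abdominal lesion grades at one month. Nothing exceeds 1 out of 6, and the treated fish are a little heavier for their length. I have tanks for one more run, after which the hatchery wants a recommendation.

Heavier could mean waterlogged. Condition factor, K = 100 × weight (g) / fork length (cm)³, rises with abdominal fluid, so I need to read it against distension and fluid at necropsy.

The grades are Speilberg scores, which reassure me only about adhesions. Pigment doesn't count until 5–6, although rainbow trout can acquire it from a simple bacterin with nothing stuck together. Support for that is slim, and I can't assume it transfers to this species or product. Untouched and buffer-injected groups will let me find out.

My main change will be two independent ratings per fish, one for pigment and one for adhesions, running 0–3 for none, single, moderate and extensive. I'll cut clear of the puncture and examine the fat below it. Sampling at three and ten weeks should help catch passing reactions.

No visual rating reveals fibrin, so I'll order martius scarlet blue on the injection site, anterior kidney, spleen, liver and heart. Controls can have deposits too, so I'll compare location and frequency before blaming the product.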